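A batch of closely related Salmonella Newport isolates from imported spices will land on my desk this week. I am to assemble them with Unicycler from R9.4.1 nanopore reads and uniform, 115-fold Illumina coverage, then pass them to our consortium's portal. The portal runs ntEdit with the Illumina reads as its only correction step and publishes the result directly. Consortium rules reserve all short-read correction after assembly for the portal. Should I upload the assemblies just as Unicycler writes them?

The one addition I might consider is medaka, a program that revises an assembly using nanopore reads. Leaving it out costs accuracy when the finishing tool is NextPolish or POLCA, both of which correct with Illumina reads. For Salmonella Newport assembled by Unicycler from data like mine, one medaka round and four NextPolish rounds leave several times fewer errors than NextPolish by itself.

But that gain requires the last tool to clean up after medaka, which takes these assemblies from tens of errors to around two thousand. So I need to look at what comes last for me, and it is ntEdit. In these Newport genomes, ntEdit does not undo the damage, and putting medaka ahead of it leaves thousands of extra errors. The rules also prevent me from slipping NextPolish in between.

That settles it, because with this finishing tool I give up nothing by omitting medaka. I will upload the Unicycler assemblies unchanged and let the portal run ntEdit.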